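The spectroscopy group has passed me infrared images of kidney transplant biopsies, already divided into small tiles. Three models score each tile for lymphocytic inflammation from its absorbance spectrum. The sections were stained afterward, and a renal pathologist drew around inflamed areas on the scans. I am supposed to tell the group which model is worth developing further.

These data come from two unequal processes: the instrument measures every tile, while the pathologist draws only where something draws attention. Blank tissue could hold a whole overlooked infiltrate, so using it as my negative class might put the most perceptive model last.

I need a second opinion on the disagreements. For each biopsy, even those with no drawings, I will gather blank tiles that any model scores more than 1.5 interquartile ranges above its upper quartile. I will match their number with random other tiles and include some from inside the drawings. Another pathologist will see only shuffled crops of the stain and assign grades of 1 to 3. I am deciding now that 3 means positive.

If a one-sided rank-sum test puts the candidates above random, and they resemble the drawn tiles, I will infer omissions. My recommendation must hold with the labels as supplied, with reviewed tiles amended, and with contested tiles set aside. I should also tell the group that inflammation missed by all three models may remain hidden.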